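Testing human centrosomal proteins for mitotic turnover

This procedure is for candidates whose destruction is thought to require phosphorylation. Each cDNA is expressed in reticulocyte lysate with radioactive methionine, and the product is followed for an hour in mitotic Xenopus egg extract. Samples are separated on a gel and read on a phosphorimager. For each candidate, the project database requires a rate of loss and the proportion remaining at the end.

1. Make three aliquots of each translation. Testing only raw product can understate degradation, because phosphates acquired in lysate may accelerate conversion to a resistant, hyperphosphorylated species.
2. Keep one aliquot untreated. Hold the others at 37°C for 30 minutes, one with immobilized alkaline phosphatase and one with plain agarose. The plain beads reveal effects of heat and sticking. Titrate the enzyme until only the fastest band remains.
3. Run every aliquot through a desalting spin column with a cutoff near 6 kDa, equilibrated in 20 mM Tris-HCl, pH 7.5. This traps free methionine and the beads, so the enzyme cannot upset the extract.
4. Combine 2 µL of each, at similar counts, with 18 µL of a shared extract at 25°C. Keep the lysate proportion fixed, since its kinases survive desalting.
5. Withdraw 2 µL at intervals from time zero. Divide the total of all bands by the initial total, so that shifting is not scored as loss.
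6. Adopt the treatment where it postpones the top band and increases destruction. Otherwise skip it, as the effect is established for only one transcription factor.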